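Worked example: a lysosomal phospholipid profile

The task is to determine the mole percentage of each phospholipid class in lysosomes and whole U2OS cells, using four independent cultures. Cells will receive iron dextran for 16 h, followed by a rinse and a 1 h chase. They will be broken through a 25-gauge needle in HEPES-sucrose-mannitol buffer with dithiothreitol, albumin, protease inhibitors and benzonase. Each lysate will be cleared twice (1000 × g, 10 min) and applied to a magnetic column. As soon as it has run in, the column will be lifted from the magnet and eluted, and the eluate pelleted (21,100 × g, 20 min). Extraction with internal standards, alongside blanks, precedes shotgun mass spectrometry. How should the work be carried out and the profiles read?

Wash the column with several volumes of buffer while it is still on the magnet, and only then elute. As written, the method gives the profile of a mixed, lysosome-enriched fraction.

Clearing at 1000 × g leaves many mitochondria and other membranes in suspension. Without a wash, those held in the column elute with the lysosomes, and 21,100 × g pellets mitochondria too. Their lipids would add cardiolipin, dilute bis(monoacylglycero)phosphate and pull the profile towards that of whole cells. Blanks and internal standards cannot correct this.

After washing, confirm LAMP1 enrichment and depletion of mitochondrial and ER markers. Then express each class as a mole percentage of total phospholipid, comparing lysosomes with whole cells within each culture.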